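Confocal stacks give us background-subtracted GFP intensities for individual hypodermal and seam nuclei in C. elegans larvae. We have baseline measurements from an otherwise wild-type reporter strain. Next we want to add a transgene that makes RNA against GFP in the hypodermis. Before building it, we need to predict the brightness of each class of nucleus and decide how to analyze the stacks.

Predicting that both tissues go dark could badly overestimate seam knockdown. At fixed, unsaturated settings, intensity is proportional to GFP, so each tissue's knockdown is 1 − (carrier intensity / non-carrier intensity). Seam knockdown requires RNA made there or imported. Driving an intron-spaced hairpin with dpy-7syn1 avoids native dpy-7's weak activity in dividing seam cells. That leaves import, which need not cause visible silencing despite intact systemic RNAi. Expect strong hypodermal knockdown and bright seam nuclei. Evidence is thin and labs report mixed results on spread, so measure both ratios yourself.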